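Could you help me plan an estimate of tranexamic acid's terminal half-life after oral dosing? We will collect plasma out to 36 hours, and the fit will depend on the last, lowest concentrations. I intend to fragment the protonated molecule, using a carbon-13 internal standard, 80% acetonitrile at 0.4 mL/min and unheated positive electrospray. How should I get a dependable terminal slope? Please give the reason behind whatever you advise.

Your unheated spray receives fast, acetonitrile-rich flow, so tranexamic acid will appear overwhelmingly as [M+ACN+H]⁺. Monitoring [M+H]⁺ misses most of the signal and could cost you the late points. Faster flow favors this adduct, but why is unsettled: it might shorten the time for removing acetonitrile, or supply more of it.

Scan a standard through the column for an ion 41 units above [M+H]⁺. If it is large, compare both precursors in plasma spiked at late-sample levels. Your labeled standard makes the adduct usable. Fit the slope using whichever gives better signal-to-noise, accuracy and precision.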